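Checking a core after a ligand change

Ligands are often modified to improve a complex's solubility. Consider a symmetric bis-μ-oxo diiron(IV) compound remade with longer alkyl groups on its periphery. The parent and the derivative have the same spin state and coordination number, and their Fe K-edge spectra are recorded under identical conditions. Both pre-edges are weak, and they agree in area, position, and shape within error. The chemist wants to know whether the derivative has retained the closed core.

Report the derivative as consistent with the parent's symmetric closed core, using the ordinary comparison of normalized, identically fitted pre-edges. Area becomes ambiguous when it is severalfold above the reference, because either a terminal oxo or uneven bridges can supply the extra 3d–4p mixing. Telling those apart requires the Fe–Fe distance and Mössbauer evidence on iron equivalence. Here the pre-edge remains weak and unchanged, so there is no excess for either distortion to explain. State both areas with their uncertainties and continue with routine characterization.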